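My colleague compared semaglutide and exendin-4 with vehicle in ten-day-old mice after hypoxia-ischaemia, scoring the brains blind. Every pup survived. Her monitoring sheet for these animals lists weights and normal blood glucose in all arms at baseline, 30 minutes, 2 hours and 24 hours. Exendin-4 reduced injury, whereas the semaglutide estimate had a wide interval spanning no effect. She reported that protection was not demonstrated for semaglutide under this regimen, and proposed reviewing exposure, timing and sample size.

Her interpretation is sound. Semaglutide's benefit may be hidden when it drives injured pups into prolonged hypoglycaemia, worsening damage and causing deaths. Here, glucose stayed normal in the injured animals themselves over the period when that fall would appear, and none died. There is therefore no reason to add sugar supplements or lower the dose on that account. She should report the estimate with its interval and proceed as proposed, checking whether the drug engaged the brain, whether it was given at a suitable time, and whether the groups were large enough.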